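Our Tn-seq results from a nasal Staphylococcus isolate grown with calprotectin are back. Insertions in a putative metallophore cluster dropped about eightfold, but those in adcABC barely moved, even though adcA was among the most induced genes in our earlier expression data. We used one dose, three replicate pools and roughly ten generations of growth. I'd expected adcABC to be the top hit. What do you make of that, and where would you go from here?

My best bet is that the metallophore is doing most of the zinc uptake under calprotectin, leaving Adc largely dispensable. Induction of adcA tells you that the cells are short of zinc and Zur repression has lifted, whereas Tn-seq tells you whether anything else can cover for its loss. This fits S. aureus, where staphylopine and its Cnt transporter compete with calprotectin better than Adc does. Your effect is substantial, too: eightfold over ten generations is about three lost doublings, or a relative fitness near 0.7.

First, I would check that adcABC had enough insertions and starting reads to show a drop, and that all three pools agree. Compare against an untreated outgrowth as well as the input, because a defect shared by both conditions cancels out. A small cost could also have gone unnoticed, since a 5% defect gives only about a 1.4-fold drop in this design.

Then compare the cluster with cntKLMABCDFE and look at it gene by gene. Neighbors in a pool can supply a secreted metallophore, so importer mutants may drop more than synthesis mutants. Be cautious if the signal comes mainly from the exporter, where intracellular metallophore buildup can be toxic, and allow for polar effects.

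The deciding experiment is to grow the parent, an adc deletion, a metallophore importer deletion and the double mutant separately across a wild-type calprotectin series, say zero, a quarter, half, one and two times your screening dose. Keep the medium and calcium unchanged, and recover the double with added zinc. I would expect the adc mutant to resemble the parent, the importer mutant to be sensitive and the double to struggle even under mild limitation.

Confirm with complementation, and identify the metal using calprotectin binding-site variants or cellular ICP-MS, since zinc add-back also saturates the protein and frees other metals. The zinc-only variant may give the adc mutant a defect that wild-type protein does not, possibly because the metals it leaves free hinder zinc uptake through the metallophore. Run both single-site variants at equal concentration to spot this, and judge Adc's contribution from the wild-type series. I would only repeat the screen, at a lower dose for about twenty generations, if you want the weaker hits.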